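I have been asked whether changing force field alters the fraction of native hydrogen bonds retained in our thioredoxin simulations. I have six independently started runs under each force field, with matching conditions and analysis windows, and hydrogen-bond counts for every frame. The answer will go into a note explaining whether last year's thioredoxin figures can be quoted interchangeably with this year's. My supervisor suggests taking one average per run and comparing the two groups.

I should first settle whether the run is the right unit of comparison. It would not be if I were ranking force fields for proteins generally. Variation between proteins can exceed the force-field effect, and repeats of one protein cannot reveal it. That job would need dozens of proteins, several metrics and a mixed-effects model.

But this note concerns only our thioredoxin figures. The uncertainty I need is how much another thioredoxin run would differ, which is exactly what my replicates measure.

Does anything need pooling first? NOE violations would, because they apply a bound to a nonlinear ensemble average. My hydrogen-bond fraction is a plain average over frames, so averaging equal-length runs gives the same value as joining them.

I will therefore do as suggested. I will calculate six means per force field, check the time series for drift or unfolding, and apply Welch's t-test. The standard error of the difference is √(s₁²/6 + s₂²/6), where each s is the standard deviation between runs. I will report the difference and its 95% confidence interval for this protocol.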